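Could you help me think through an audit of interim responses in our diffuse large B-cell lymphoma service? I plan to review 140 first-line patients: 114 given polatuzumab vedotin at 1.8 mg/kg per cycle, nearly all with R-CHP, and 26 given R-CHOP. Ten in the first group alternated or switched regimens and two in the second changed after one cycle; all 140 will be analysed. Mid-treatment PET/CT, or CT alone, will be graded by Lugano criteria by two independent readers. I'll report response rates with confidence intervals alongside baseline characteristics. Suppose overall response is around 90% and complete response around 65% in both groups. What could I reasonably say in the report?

Let's imagine the report proves wrong even though both readers agreed, and work back to what they couldn't see. The first candidate is the treatment label, since twelve patients had mixed regimens. With 114 patients, about 74 would have a complete response. If we remove the ten who switched, the rate can only move to between about 62% and 71%, whatever their outcomes. Removing two from the group of 26 gives roughly 63% to 71%. The regimens also share most of their drugs, so switching is unlikely to have created or hidden a large difference. We can group by starting regimen and show the figures without the switchers alongside.

Next we have the scans. CT alone can call a residual mass a partial response when PET would show a complete metabolic response, and both readers would agree on it. If, for illustration, a fifth of patients had CT alone and a quarter of those were downgraded, we would lose five points of complete response, with little change in overall response. That merits a breakdown by modality, but leaves the broad picture intact.

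Then we have the comparison itself, because treatment was chosen clinically and one group is small. The 95% intervals for overall response would be roughly 83–95% with polatuzumab and 71–96% with R-CHOP. For complete response, they would be about 56–73% and 46–81%. The difference in complete response is therefore uncertain by around 20 points either way, which outweighs either of the other effects.

So we can reasonably report that interim response was high in both groups, about 90% overall and 65% complete, with no evident difference in this service. That stands as a descriptive audit with all 140 included. We should add that it doesn't establish equivalence or tell us about progression-free survival.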